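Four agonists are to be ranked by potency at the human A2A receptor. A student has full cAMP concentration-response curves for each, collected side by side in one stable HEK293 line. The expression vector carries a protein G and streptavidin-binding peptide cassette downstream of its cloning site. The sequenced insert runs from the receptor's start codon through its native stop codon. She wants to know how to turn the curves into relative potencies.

A cAMP EC50 reflects both agonist binding and the receptor's coupling to Gs. A bulky cassette fused to the A2A tail can therefore raise it while antagonist binding stays normal. That requires the cassette to be translated. Here translation ends at the native stop codon, so the receptor is untagged and ordinary analysis applies. Fit each response against log concentration with a four-parameter logistic curve. Since a more potent agonist reaches its midpoint at a lower concentration, relative potency equals EC50(reference)/EC50(test). Rank these ratios for this line and report the maxima alongside.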